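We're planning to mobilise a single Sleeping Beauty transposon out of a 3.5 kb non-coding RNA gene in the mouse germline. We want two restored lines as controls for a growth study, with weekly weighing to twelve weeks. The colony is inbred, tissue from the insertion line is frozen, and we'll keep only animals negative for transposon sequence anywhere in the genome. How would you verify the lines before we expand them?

Reinsertion elsewhere would normally head the list, but your screen for transposon sequence deals with it. The point I'd build the assay around is that each control will descend from a chromosome that was cut and then mended. It's natural to inspect only the cut, yet mending probably sometimes changes bases a good distance off. Any such change outside the inspected stretch gets passed as normal.

For you, a junction read would show whatever footprint is left, while missing most of the RNA gene. A damaged control might then grow like the insertion mutant, and you'd conclude that the gene has nothing to do with growth.

This is a suspicion borrowed from flies. A P-element excision line can be free of transposon sequence and still have an indel of a few bases 1–2 kb from where the element sat. Even there the frequency is unknown, and I can't tell you that Sleeping Beauty behaves alike.

To settle it for your lines, breed a few homozygotes and design overlapping PCRs across the entire gene and promoter, going at least 2 kb each way from the site. Treat that distance as a starting point. Sequence every fragment regardless of size, together with DNA from the frozen parental tissue and the inbred strain. Take any new change seriously, however small, and confirm it from a separate amplification. Normal RNA levels are no substitute, since a small lesion may leave them unchanged. Expand the lines whose gene and flanks match the parental chromosome, but remember that Sleeping Beauty usually leaves a footprint of about 5 bp, and don't count a line as restored if that lies in an exon or regulatory sequence.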